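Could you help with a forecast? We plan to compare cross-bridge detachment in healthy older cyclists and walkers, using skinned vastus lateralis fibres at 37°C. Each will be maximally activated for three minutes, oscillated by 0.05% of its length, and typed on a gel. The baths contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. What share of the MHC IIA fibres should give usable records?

Most people would worry about running out of ATP, but your baths regenerate it. I would pay more attention to where the forecast comes from, since the familiar warnings about warm fast fibres come from other procedures.

A failure rate describes a specimen together with its handling, and can mislead badly when the handling changes. Heat damage in these fibres probably depends on how the ends are held and how far they are moved, and yours will hardly move. Going by reputation, you could overestimate losses tenfold and book weeks of needless work.

Expect about 95% of IIA fibres to be usable, much like MHC I, provided that you adopt the whole preparation, whose parts haven't been tested separately. Fix both ends with glutaraldehyde, 1–2 mm apart, and put fresh T-clips on the fixed regions. Set sarcomeres to 2.65 µm, activate once at 15°C, relax and reset the length. Then warm over 1–2 minutes in relaxing solution and pass through low-EGTA pre-activating solution.

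Reject fibres that lose over 10% of their tension or fit poorly. The evidence comes from experienced hands, so allow for 12% exclusions, which means testing 23 IIA fibres to keep 20.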